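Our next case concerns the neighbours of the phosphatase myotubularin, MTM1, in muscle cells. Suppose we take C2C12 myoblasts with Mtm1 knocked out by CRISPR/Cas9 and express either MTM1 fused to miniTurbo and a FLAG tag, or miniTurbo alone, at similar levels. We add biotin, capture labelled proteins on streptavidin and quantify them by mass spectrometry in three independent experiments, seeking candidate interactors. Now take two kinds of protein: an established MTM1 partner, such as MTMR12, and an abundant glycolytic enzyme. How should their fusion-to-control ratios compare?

The miniTurbo enzyme uses ATP to convert biotin into a short-lived reactive intermediate, which attaches to lysines on proteins within roughly 10 nm. How much of a protein we capture therefore depends on its abundance, its accessible lysines and the time it spends near the ligase. Free miniTurbo labels whatever it meets while diffusing through the cell. When we divide the fusion signal by this control, abundance and lysine content largely cancel, leaving a measure of preferential proximity to MTM1.

We might wonder whether attaching a ligase of about 28 kDa would spoil MTM1's behaviour. To change this comparison, it would have to misfold the protein, displace it substantially or cover its partner-binding surface. MTM1 generally tolerates terminal fusions of this size, such as GFP, and its association with MTMR12 depends on protein contacts that do not require phosphatase activity. Nothing here suggests such damage, and recovering known partners gives us a built-in check that the fusion still binds normally. The knockout background also helps, because there is no untagged MTM1 competing for those partners.

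We therefore expect MTMR12 to have a fusion-to-control ratio well above one, consistently across the three experiments. Binding holds it near the fused ligase, whereas free miniTurbo meets it only by chance. It may even be undetectable in the control, in which case we can report strong enrichment but no precise ratio.

The glycolytic enzyme may give a large signal in both samples, perhaps larger than that of MTMR12. With the two ligases expressed at similar levels, however, its ratio should be near one, or somewhat lower if the free ligase samples the cytosol more readily. We would treat it as background and take proteins enriched like MTMR12 as our candidate interactors, whether they bind MTM1 directly or simply lie close to it.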